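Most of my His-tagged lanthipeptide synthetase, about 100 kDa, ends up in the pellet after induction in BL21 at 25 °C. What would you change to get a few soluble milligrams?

I'd induce colder and more gently first. Grow in TB to an OD600 of 0.6 to 0.8, chill the flasks for 15 minutes, then add 0.1 mM IPTG and leave at 16 °C for 18 to 20 hours. Lyse cold in 50 mM HEPES pH 7.5 to 8, 500 mM NaCl, 10% glycerol and 0.5 mM TCEP. Check that lysis is complete, since unbroken cells look like insoluble protein on a gel.

Alongside that, try 50 mL cultures coexpressing GroEL/ES or the untagged precursor peptide, which can stabilize its synthetase. Compare small nickel pulldowns, as they show recoverable protein better than lysates do. Even 0.5 mg per liter is enough if you grow six liters.

If those fail, move to an N-terminal His-MBP or His-SUMO fusion and check that it stays soluble after cleavage. You can leave the fusion on if it's active. After that, I'd try a close homolog, since refolding an enzyme this large is a poor bet.

Purify in one day, finish with size exclusion to remove soluble aggregates, and flash freeze small aliquots. A persistent 60 kDa band is probably GroEL, which a column wash with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl often reduces.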